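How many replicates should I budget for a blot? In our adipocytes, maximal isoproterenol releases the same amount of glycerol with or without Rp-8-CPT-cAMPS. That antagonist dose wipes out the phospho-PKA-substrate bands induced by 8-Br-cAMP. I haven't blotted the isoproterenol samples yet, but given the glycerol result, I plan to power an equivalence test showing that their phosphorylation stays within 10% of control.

Budget for estimating a partial decrease, because your equivalence test will probably fail however many replicates you run. Glycerol release may need only a small, saturated pool of PKA. Your blot sums many pools and substrates, so it can fade while release stays maximal. An antagonist that erases the analog's bands should be expected to weaken the isoproterenol bands without erasing them.

Run a pilot with basal and stimulated lanes, each with and without antagonist. Include 8-Br-cAMP at a dose giving phosphorylation similar to isoproterenol. For each preparation, calculate inhibition as 1 − (rise over basal with antagonist)/(rise over basal without it).

Take the standard deviation s of those values and choose the 95% confidence half-width d that you need. Start with n ≈ (2s/d)², then refine it with the appropriate t value.

The expectation of partial loss rests on limited smooth muscle evidence, so let your pilot set its size. Also measure full glycerol concentration curves, since your maximal dose could be hiding a rightward shift.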